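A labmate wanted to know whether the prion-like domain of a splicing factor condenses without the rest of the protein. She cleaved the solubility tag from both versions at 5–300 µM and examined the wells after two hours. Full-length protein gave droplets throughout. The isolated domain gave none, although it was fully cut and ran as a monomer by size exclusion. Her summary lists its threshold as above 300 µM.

Two hours is too soon to judge an isolated prion-like domain. Such weak interactors can remain clear and monomeric for around 10–12 hours at concentrations that later yield droplets. Her summary should read "no droplets at two hours; threshold undetermined." She should repeat both series in chambers sealed straight after protease addition, keep them at constant temperature, and score them together after at least 12 hours. That interval is only a starting point, so she should check again at 24 hours and continue if droplets are reaching lower concentrations.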